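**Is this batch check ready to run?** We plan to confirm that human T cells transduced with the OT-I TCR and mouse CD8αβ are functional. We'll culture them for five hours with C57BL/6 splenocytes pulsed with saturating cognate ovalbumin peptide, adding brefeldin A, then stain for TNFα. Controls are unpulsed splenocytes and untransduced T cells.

**Best answer:** You're judging activity by a single downstream product, which misleads when real activity fails to generate it. In hunger neurons, for example, a working Gs-coupled receptor can leave the activation marker c-fos unchanged, for unknown reasons.

Splenocyte counterscreens have such a gap: self-reactive TCRs can show clear CD107a degranulation with almost no TNFα, so TNFα alone can't clear them. That gap probably depends on weak stimulation by scarce self-antigen. Your targets, however, carry a saturating dose of a strong agonist, a standard way to elicit cytokines.

Go ahead as written. Gate on live, transduced human cells, compare pulsed with unpulsed wells, and accept the batch on a clear peptide-dependent TNFα response.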